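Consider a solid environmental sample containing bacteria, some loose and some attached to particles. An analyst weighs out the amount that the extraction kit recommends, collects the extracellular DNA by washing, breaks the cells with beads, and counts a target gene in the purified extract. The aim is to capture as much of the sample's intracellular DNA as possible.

Suppose washing frees cells holding F copies, leaving A attached. Lysing the freed cells alone, with efficiency p, yields pF. Including solids changes efficiency to q, perhaps through adsorption or shielding, and yields q(F + A). Solids therefore hurt whenever q/p < F/(F + A).

Normal loads of sediment can meet this condition, while soil, compost and sludge often benefit from inclusion. Reports conflict, so test each matrix. Spike replicates with whole gram-positive and gram-negative cells, wash the cells out, lyse them with and without solids, and adopt whichever recovers more.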